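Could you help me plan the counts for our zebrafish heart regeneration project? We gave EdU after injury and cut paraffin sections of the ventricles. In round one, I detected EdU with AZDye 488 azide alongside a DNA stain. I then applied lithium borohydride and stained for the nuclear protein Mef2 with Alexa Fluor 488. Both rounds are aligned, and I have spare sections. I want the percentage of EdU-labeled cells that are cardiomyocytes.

Your two nuclear signals share the green channel, and EdU went first. Borohydride bleaches Alexa Fluor 488 on antibodies, but clicked AZDye 488 can stay bright through repeated treatments. A labeled fibroblast would then look Mef2-positive, pushing your percentage toward 100%. Hold off counting these images.

On spare sections, detect Mef2 in far-red and leave green to EdU from the click onward. If Mef2 must be green, reverse the order:

1. Stain and image Mef2.
2. Bleach with 1 mg/mL lithium borohydride for 15 minutes.
3. Confirm that the signal is gone, using your EdU acquisition settings.
4. Click, image and align on the DNA stain. Earlier bleaching does not noticeably impair the reaction.

Take a neighboring section through the same procedure without anti-Mef2. The share of its EdU-positive nuclei passing your Mef2 threshold estimates the false-positive rate.

The evidence for persistence is qualitative and comes from mouse paraffin tissue, so check fish heart by imaging a clicked section before and after bleaching at identical settings.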